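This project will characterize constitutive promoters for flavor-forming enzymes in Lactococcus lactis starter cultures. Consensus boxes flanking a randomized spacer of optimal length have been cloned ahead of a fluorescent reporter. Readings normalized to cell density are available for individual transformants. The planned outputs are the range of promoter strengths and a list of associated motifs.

Before estimating either output, we will check for losses during cloning, which can cap observed strength and favor motifs that reduce transcription, even when translation is weak. Because the precedent is a single E. coli system, we will measure this directly. Main, suboptimal-spacer and promoterless libraries will be assembled in replicate with identical DNA inputs and competent cells. We will calculate main-to-control colony ratios and compare motif frequencies across several dozen clones each. Agreement will permit standard statistics. A reproducible deficit or motif excess will restrict our conclusions to survivors, with the maximum reported as a lower bound.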